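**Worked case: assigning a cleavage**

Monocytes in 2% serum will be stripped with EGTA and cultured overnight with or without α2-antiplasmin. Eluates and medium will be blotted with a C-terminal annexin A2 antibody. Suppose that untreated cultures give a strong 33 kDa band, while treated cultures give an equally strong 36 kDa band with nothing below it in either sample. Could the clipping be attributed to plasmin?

Underloading might explain a missing fragment, but the strong full-length band excludes that.

The design removes one cause and inspects the final product, which is risky if a backup can produce it too. A nuclear lamin that assembles badly, for example, can still sit at the nuclear rim because its lipid anchor holds it there. In serum-fed endothelium, a chymotrypsin-like activity likewise keeps making a fragment near 33 kDa when plasmin is blocked, so protection requires chymostatin plus α2-antiplasmin.

Such masking needs cleavage that survives the first inhibitor. Here none survives, so no independent protease is contributing detectably.

Take the ordinary reading. Report that clipping in these cultures is abolished by α2-antiplasmin, as expected if plasmin is responsible, and use that inhibitor alone to preserve the protein under these conditions.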